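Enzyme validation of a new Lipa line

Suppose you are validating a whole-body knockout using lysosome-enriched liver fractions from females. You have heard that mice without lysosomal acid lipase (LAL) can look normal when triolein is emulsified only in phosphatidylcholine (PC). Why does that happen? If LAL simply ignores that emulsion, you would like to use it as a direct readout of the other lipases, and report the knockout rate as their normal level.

The explanation is only partly known. These fractions contain a second, unidentified acid lipase activity, and negatively charged phospholipids favour LAL over it. The similar totals on PC might reflect weak LAL activity, or extra non-LAL lipase in knockout fractions, but neither has been demonstrated. LAL certainly does not ignore PC emulsions: expect its inhibitor, Lalistat 2, to remove roughly three quarters of the wild-type rate. Your two questions therefore need different conditions.

1. Prepare the validation substrate with 300 µM triolein, 10 µCi/ml tritiated triolein and 45 µM PC/phosphatidylinositol (PI) at 3:1 molar. This step matters most, because PI reveals the deficiency. Adding 17 µM bis(monoacylglycero)phosphate is optional.
2. Prepare a second substrate with 45 µM PC as the sole phospholipid, for examining the other lipases.
3. Sonicate each dried lipid mixture in 100 mM sodium acetate, pH 4.5, to emulsify it at lysosomal acidity. Add fatty-acid-free albumin to 5% to bind the released fatty acid.
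4. For the PC substrate, set up parallel reactions with vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Lalistat removes LAL's share while sparing hydrolysis in complete knockouts. Orlistat should remove nearly everything.
5. Mix 100 µl of substrate with 100 µl of fraction containing 50 µg protein, so that loading is equal. Incubate for one hour at 37 °C.
6. Extract the free fatty acid to separate it from uncleaved triolein, and measure it by scintillation counting.
7. Blot both genotypes for lysosomal markers. Knockout fractions are less enriched, so equal protein does not mean equal lysosomal content.

Do not report the knockout rate as the normal level of the other lipases, since any extra lipase in those fractions would inflate it. Estimate that level from Lalistat-treated wild type on PC, and validate the line by the genotype difference on PC/PI.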